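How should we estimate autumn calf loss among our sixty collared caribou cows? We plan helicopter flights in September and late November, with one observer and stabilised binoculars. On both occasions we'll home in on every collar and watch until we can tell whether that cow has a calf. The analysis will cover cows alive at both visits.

Two looks months apart can mislead if different subjects are in view, much as a growing minipig's skull opening stops framing the same patch of brain. Ordinary caribou surveys can even show calf:cow ratios rising while calves die, possibly because mothers turn up late in the groups that crews notice.

For that to happen, the cows being sampled must change between flights. Yours are the same individuals, each found by radio whether alone or in company, so no mother can enter the sample late.

Use the straightforward calculation. Divide the number with calves in November by the number with calves in September, subtract from one, and report that loss with a binomial confidence interval.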